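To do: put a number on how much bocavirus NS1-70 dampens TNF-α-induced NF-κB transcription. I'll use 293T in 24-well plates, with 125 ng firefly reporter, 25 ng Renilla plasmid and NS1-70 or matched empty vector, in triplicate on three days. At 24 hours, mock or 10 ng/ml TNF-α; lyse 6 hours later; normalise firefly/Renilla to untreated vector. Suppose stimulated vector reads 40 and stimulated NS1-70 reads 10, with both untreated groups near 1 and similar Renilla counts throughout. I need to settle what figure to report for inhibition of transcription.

The readout is light, so could NS1-70 be reducing luciferase translation, stability or activity while leaving transcription alone? To explain this result, it would have to cut light output per transcript about fourfold. A general effect on translation or cell health would lower Renilla too, and those counts are similar throughout. An effect specific to firefly would pull the untreated NS1-70 wells down to about 0.25, but they stay near 1. Basal NF-κB reporter signal in 293T is normally well above instrument background at this plasmid dose, so that drop would be visible. The loss is confined to the TNF-α response, which fits reduced NF-κB-driven transcription. A reporter mRNA measurement isn't needed to settle the figure.

Stimulated activity falls from 40 to 10, so inhibition is 1 − 10/40 = 75%. Subtracting baseline gives 1 − 9/39, or about 77% of the induced component, which is practically the same. I'll use the first definition and state it in the legend.

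I'll average the triplicates within each day, calculate inhibition against that day's stimulated vector, and show the three daily values with their mean and SD. Any test will use log ratios paired by day, with n = 3.

The figure to report is about 75% inhibition of TNF-α-stimulated NF-κB-dependent transcription, measured by luciferase reporter, with induction reduced from 40-fold to 10-fold.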